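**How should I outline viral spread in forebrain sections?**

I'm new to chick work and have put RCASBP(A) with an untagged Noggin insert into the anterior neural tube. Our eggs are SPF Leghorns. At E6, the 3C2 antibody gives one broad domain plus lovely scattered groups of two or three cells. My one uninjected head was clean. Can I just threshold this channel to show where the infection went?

**Best answer:** I wouldn't. 3C2 also sees Gag made by the chicken's inherited proviruses. That's common in SPF eggs and can produce both broad domains and those little groups. Embryos within one flock differ, so your clean head can't vouch for another.

Threshold an envelope stain instead, since your virus is subgroup A and the inherited ones are E. Try anti-A serum at 1:5000 overnight at 4°C, or an A-specific gp85 in situ probe. The serum's track record is thin, so check that infected tissue stains and uninjected Gag-positive tissue doesn't.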